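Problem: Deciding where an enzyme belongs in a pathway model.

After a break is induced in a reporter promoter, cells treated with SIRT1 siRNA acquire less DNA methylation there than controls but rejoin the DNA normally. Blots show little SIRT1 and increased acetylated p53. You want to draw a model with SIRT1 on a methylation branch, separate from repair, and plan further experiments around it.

Cause: This pattern can arise from separate branches, or from two processes that need different amounts of one enzyme. Knockdown leaves some SIRT1, which may reach the break late or in reduced amounts. That could impair methylation while sufficing for repair. Acetylated p53 cannot distinguish these explanations.

Action: Before drawing the branch, measure SIRT1 and H4K16ac by ChIP next to the cut. Sample uncut cells, the end of induction, and the whole repair period, timing harvests from non-targeting transfections. Use the same SIRT1 antibody throughout, include IgG, total histone, and a remote locus, and verify equal cutting. Subtract IgG from percent input. Plot the knockdown-to-control SIRT1 ratio wherever control binding is clear, together with histone-normalized H4K16ac.

Interpretation: Background occupancy and persistently high acetylation support placing SIRT1 outside repair. Late binding with a drop in acetylation leaves its place unknown, and does not prove that residual SIRT1 drove repair. In that case, or if you have no ChIP, mark the link with a question mark and test it using a degron or inhibitor with the same local measurements.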